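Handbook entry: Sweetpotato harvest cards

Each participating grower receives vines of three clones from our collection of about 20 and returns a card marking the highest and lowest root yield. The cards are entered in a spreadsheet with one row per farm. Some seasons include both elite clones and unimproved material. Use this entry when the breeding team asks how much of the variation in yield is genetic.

Secure about 30 farms per clone, and allow for over 100 if genetic standard deviation (SD) may exceed twice the residual SD. Sparse rankings tend to understate a wide spread.

1. List clones that always come first or last, because without upsets they have no finite estimate.
2. Fit a Thurstonian model with residual variance one and a reference mean of zero, so that means are in residual SD units.
3. Convert their covariances to quasi-variances q, because these hardly depend on the reference.
4. Plot q against the means. A mild U is normal, but soaring ends show that the best and worst clones will carry almost no weight, even if the software converges.
5. If the ends soar, add farms or release only the order. Removing those clones would also narrow the spread.
6. Otherwise, fit random clone effects to the means by REML with weights 1/q to obtain the genetic variance.
7. Simulate and reanalyse your design, since the farm numbers derive from a few simulated layouts. Include SDs above your estimate, because a low estimate can make replication seem adequate.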